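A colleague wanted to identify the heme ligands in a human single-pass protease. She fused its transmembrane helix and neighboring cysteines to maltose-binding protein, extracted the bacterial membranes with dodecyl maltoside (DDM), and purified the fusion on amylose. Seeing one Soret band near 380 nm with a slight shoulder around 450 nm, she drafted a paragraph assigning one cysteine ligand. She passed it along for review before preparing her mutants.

That assignment could be one cysteine short. Detergent can remove a ligand without releasing the heme, and her shoulder may be the remnant of a two-thiolate site. If so, the wild type could resemble its cysteine mutants in DDM, hiding their effects.

She should divide one membrane batch, extracting half with fresh 1% Triton X-100 and half with 2% DDM for an hour at 4°C. After clearing the extracts, she should wash and elute in 0.1% Triton or 0.2% DDM, respectively, and blank each spectrum with its own elution buffer. Triton obscures 280 nm, so protein needs a separate assay, but the Soret region stays readable.

If only Triton gives peaks near 370 and 450 nm, suggesting two thiolates, she should purify wild type and mutants side by side in Triton and report both detergents. Coelution on gel filtration would argue against free hemin, and electron paramagnetic resonance should confirm thiolate ligation.

Evidence for this detergent effect is thin, and her reading may survive. The paragraph should wait until she has checked.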